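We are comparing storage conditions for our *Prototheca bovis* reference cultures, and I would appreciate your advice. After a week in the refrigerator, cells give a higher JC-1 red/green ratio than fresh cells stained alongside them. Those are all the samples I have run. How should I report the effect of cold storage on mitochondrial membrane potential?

Report only the increased ratio for now. In the related *P. wickerhamii*, limited evidence shows that depolarizing CCCP can also increase it. Your species may behave normally, so test it directly. Stain fresh and refrigerated cells with CCCP or vehicle, subtract unstained backgrounds, and divide each CCCP red/green ratio by its vehicle ratio. Values clearly below 1 provisionally support the usual reading. Anything else leaves the direction unknown and does not justify inverting the scale. Claim hyperpolarization only after another potential-sensitive dye, validated with an uncoupler, shows it.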